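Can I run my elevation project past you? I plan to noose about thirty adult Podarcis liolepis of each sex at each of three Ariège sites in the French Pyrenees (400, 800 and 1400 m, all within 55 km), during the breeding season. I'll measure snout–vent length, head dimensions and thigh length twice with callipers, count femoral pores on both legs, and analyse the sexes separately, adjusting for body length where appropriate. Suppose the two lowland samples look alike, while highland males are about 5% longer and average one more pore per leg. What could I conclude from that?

The first consideration is whether the differences exceed ordinary variation. Taking a rough male length of 55 to 60 mm and a standard deviation of 4 mm, a 5% difference is about 3 mm, against a standard error near 1 mm for a comparison of two sites. That is also well above calliper error. If pore counts have a standard deviation of roughly 1.5 to 2, one extra pore is about two to two and a half standard errors, so it is detectable but less secure. Pore number is fixed early in life, so continued growth would not explain it.

Ancestry deserves thought because Iberian wall lizards include cryptic lineages. To account for this pattern, however, a lineage boundary would have to separate the highland site from both lower ones. The complex's deep diversity lies mainly south of the Pyrenees, whereas these sites are close together in one area on the northern side. A hidden lineage is therefore unlikely, and genotyping is not a prerequisite for reporting the comparison.

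The remaining limit is that one population represents high elevation. Agreement between 400 and 800 m suggests that sites do not always differ this much, but local food supply or predation could still contribute at 1400 m. Because lizards keep growing after maturity, greater length could also reflect longer survival as readily as faster growth.

Provided the observed intervals support it, the conclusion is that males at the highland site are modestly longer and have slightly more femoral pores than males at both lower sites. This is consistent with elevation-related variation within the species, with no sign of a steady gradient across the three sites. Head and thigh differences count as differences in shape only if they persist after length adjustment. Establishing a general elevation effect would take more highland sites, while adaptation and greater investment in scent signalling remain hypotheses.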